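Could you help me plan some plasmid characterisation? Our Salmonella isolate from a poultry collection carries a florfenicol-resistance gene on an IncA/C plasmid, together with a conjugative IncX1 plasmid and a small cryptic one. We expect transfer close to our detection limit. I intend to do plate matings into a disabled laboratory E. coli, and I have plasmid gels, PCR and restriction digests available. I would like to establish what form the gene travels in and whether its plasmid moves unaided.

Most people would choose one convenient recipient, type plenty of colonies and name the commonest product as the route. That can hide other routes however many colonies you pick. With one donor of this kind, some recipients yield mainly apparent fusions, others the helper carrying the gene, and others the original replicon without the helper. The cause is unknown, and outcomes vary from lab to lab, so build a check into your design.

1. Choose several disabled laboratory recipients. Don't let one stand in for another because they share a species or recA status, as neither predicts the outcome.

2. Grow independent donor cultures and divide every one among all the recipients. Four matings per recipient is workable. This step matters most, because it separates strain effects from the history of a culture.

3. Pick colonies across the matings. Record recipient, culture, plasmid sizes, and PCR results for the gene and replicons.

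4. Transform representative products into a plasmid-free laboratory host, and compare their digests with those of each original plasmid.

5. Re-mate them into both a common recipient and the one they came from, since a product sometimes enters only one efficiently. Most products joined to the helper should move far more often than before, often by about a millionfold.

6. In that same laboratory host, test the original IncA/C plasmid alone, with IncX1, and with transfer-defective IncX1. A lone replicon in a transconjugant doesn't prove self-transfer. Movement only with the working helper shows dependence. Products that far outperform the unjoined pair point to a rare rearrangement followed by efficient conjugation, rather than a host effect.

Then let the typing direct you. If products follow culture, add independent matings. If recipients agree, limit the conclusion to those strains. If products follow recipient, keep the whole panel and report each strain separately, without presenting the proportions as natural rates.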